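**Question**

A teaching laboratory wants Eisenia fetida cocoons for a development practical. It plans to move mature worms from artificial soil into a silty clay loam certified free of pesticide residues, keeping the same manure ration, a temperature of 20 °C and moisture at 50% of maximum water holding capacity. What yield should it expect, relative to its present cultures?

**Model answer**

Pesticides are the natural concern with field soil, but this one is certified clean.

However, a setting is being carried to a new material, and any forecast based on it inherits the old material's behaviour. Similarly, experience on steel suggests that swabs recover nearly as many bacteria as contact plates, yet on copper they recover far fewer, probably because damaged cells die in processing.

Here the forecast of unchanged yield is probably too high. Narrow pores bind this loam's water, and suction can reach about −1,600 hPa even at 60%. Judging from other earthworm species, cocoons will be scarce or absent.

The laboratory should reproduce the suction of well-moistened artificial soil, about −40 hPa (pF 1.6). It should start the loam near 75% of capacity, check a worm-free box with a tensiometer after two days, and adjust before transferring the worms.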